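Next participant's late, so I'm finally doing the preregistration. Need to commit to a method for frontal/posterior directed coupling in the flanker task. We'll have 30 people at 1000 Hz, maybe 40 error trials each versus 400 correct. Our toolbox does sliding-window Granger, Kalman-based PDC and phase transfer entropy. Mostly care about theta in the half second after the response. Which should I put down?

Put down sliding-window Granger, in its spectral form, fitted across trials. You have one band and one interval, and its settings are easy to fix in advance. Half a second holds only two to four theta cycles, so Kalman PDC's finer tracking buys little, and phase transfer entropy is hard to estimate well from 40 short trials.

The trial imbalance matters more than the method, because these estimates are biased upwards in small samples. Subsample correct trials to each person's error count, matching congruency and, as far as possible, reaction time, then average over 100 draws. Set an inclusion minimum, such as 20 clean errors.

I'd specify a surface Laplacian, FCz and one posterior site per hemisphere, such as PO7 and PO8. Downsample to 200 Hz and keep the data broadband, since theta filtering distorts the model. Subtract each condition's response-locked ERP from its trials to reduce the contribution of the error-related negativity. Use 300 ms windows in 25 ms steps, centred from 150 to 350 ms so that they stay inside your interval. Fix one model order for both conditions. Around 15 is reasonable, with a stated increase to 20 if residuals remain autocorrelated.

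For the primary test, average over 4 to 8 Hz, windows and hemispheres, then compare frontal-to-posterior influence between errors and correct trials with a paired permutation test. Make the reverse direction secondary. Errors bring more frontal theta power, which can create apparent directionality, so register a time-reversal control, in which net direction should flip, and report power alongside.

List Kalman PDC as exploratory. If your toolbox uses the general linear Kalman filter, specify fitting each trial and averaging the PDC, accepting slightly later peaks. Fitting that filter jointly to all trials with the usual adaptation constants (about 0.02) can overfit when there are many lags, especially if you stay at 1000 Hz. Kalman PDC would be the better primary only if your hypothesis concerned when coupling changes, while phase transfer entropy suits a specifically phase-based hypothesis with more trials. Before submitting, run the pipeline on a pilot participant outside the sample to check model stability, and state which data you have already collected or seen.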